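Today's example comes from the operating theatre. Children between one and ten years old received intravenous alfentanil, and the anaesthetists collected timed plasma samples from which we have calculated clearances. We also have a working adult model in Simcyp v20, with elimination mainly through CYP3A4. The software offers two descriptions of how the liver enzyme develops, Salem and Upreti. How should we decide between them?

These concentrations arise as drug enters a vein, distributes and is removed by the liver. Had our patients swallowed a drug heavily extracted by the intestine, we would need to specify gut ontogeny and test it on its own, because v20 quietly swaps a maturing gut for a flat one when you move from Salem to Upreti. But our dose makes no first pass through the intestine. So simply run both defaults and choose the one with small clearance errors and no age trend. Published preferences vary, so plot those errors yourselves.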